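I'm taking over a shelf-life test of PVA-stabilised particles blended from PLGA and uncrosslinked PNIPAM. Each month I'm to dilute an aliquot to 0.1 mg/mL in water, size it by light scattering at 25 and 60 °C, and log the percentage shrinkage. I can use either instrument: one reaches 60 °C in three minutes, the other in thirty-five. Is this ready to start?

The endpoints match, but the journeys don't. Anything that dismantles and re-forms during a transition may carry a lasting mark of how quickly it went through.

Here that means about 12 °C/min against 1 °C/min. These blends give smaller hot particles with faster heating, possibly because more globules get started. The gap could be tens of nanometres, so a month on the slower instrument would look like deterioration in storage. Holding longer in water is unlikely to rescue the comparison.

Since heating rate helps set the hot size, it has to be written into the method. I'll use only the faster instrument, jump directly to 60 °C, and check that the sample itself achieves about 10 °C/min or more. After 30 seconds I'll take five readings, then confirm recovery at 25 °C. Every entry will carry its rate, and any check of the transition temperature will get its own stepped run.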